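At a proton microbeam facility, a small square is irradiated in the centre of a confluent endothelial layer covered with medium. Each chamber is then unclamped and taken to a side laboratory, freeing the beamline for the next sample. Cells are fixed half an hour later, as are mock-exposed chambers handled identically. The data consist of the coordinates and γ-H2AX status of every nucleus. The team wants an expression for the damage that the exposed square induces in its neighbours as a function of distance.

Damage outside the target appears to depend on a signal that the cells themselves regenerate. ATP release, IP3 and calcium pass it onward through hemichannels and gap junctions, while released messengers accumulate in the unstirred fluid above the layer.

If the square were the only source, spread would be roughly √(2Dt), for diffusion coefficient D and time t, and mixing might improve delivery. A relay escapes that bound but needs enough messenger at each step. Unclamping and carrying likely dilute that supply, reducing damage even millimetres away.

To express this, first locate the square with radiosensitive film, taking two thirds of maximum intensity as its edge. Verify that a dose at the film's detection limit has no effect. At distance x, define P(x) = 100 × positive nuclei / total nuclei, checking the calls against high-magnification foci.

Let B be background, S the undisturbed bystander response, H any staining caused by handling itself, and L the response lost through movement. Treating these as additive gives four expressions.

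- A still, mock-exposed chamber gives P = B.
- A still, irradiated chamber gives P = B + S.
- A carried, mock-exposed chamber gives P = B + H.
- A carried, irradiated chamber gives P = B + H + S − L.

Subtracting within the carried pair removes B and H but leaves S − L. The loss survives because mock-exposed cells never had the signal. The present data therefore probably underestimate S.

Only the still pair yields S. Leave those chambers clamped and warm, with their medium unchanged, until fixation. Fix all four groups at the same delay, then calculate L = still excess − carried excess over a predefined band, such as 1.5–3 mm. Retain absolute values, since normalising to the edge hides any uniform proportional loss.

The evidence for a positive L is slender, and dilution remains an inference. This comparison must supply its size for the microbeam.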